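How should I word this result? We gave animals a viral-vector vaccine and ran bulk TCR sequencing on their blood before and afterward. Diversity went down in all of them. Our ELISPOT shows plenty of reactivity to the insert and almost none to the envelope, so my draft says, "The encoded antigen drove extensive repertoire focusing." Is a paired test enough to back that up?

A paired test establishes a change, but your sentence also names its cause. Empty vector can produce a similar loss of diversity, on the order of tenfold. Quiet envelope wells don't exclude this, because they miss responses to other particle proteins and producer-cell residues. That figure rests on sparse evidence from one platform, so yours could differ.

You need sequenced empty-vector animals with the same production process, dose, route and timing. Downsample all libraries to one depth and calculate D = exp(−Σ p ln p), where p is clonotype frequency. Then test whether log10(D_after/D_before), taken per animal, is more negative with vaccine. Check the total frequency of clones above 1% and recurring V/J biases too, as these may separate the groups better. Restimulating with the whole vector preparation is a useful extra, but it won't substitute for those animals.

If you can't add them, write, "Diversity declined after vaccination, but the contributions of the insert and the vector preparation could not be separated." Present ELISPOT on its own as evidence that an insert response exists.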